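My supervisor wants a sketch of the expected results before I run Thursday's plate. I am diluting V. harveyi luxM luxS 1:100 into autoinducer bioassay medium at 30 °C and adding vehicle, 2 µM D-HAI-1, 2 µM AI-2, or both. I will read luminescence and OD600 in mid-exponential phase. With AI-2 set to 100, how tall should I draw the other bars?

Draw HAI-1 at about 0.1, with vehicle also near the floor, and use a logarithmic axis. Put the mixture tentatively at 100–200.

HAI-1's reputation as a strong signal suggests a much taller bar, but overnight readings may include help from CAI-1, which your mutant still makes. Your young cultures should contain little of it. With the AI-2 and CAI-1 receptors still phosphorylating the relay, LuxR stays low. The closest comparison is the dark luxS cqsA mutant, whose only signal is HAI-1.

Add wells containing 0.2 µM AI-2, 0.1 µM HAI-1, and the two together. Here HAI-1 should roughly double the AI-2 light, which also confirms that your stock works. Express each well as R = (light − blank)/OD600, and call the pair more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).

Label the sketch provisional, since not every lab sees this gap and CAI-1's role is inferred. To check, reread at 14–16 hours and give HAI-1 to a triple synthase mutant with and without CAI-1.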